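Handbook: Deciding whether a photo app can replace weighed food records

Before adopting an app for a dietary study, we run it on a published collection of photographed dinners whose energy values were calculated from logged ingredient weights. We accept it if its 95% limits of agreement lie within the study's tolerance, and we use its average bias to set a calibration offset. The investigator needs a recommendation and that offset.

A total calculated from ingredients inherits every mistake in their recorded weights. A few hugely inflated dinners can make a good app seem erratic and biased low, prompting a wrong rejection or a needless offset.

1. Before viewing app output, tabulate reference quartiles and extremes, because publication does not rule out impossible meals.
2. Compare ingredients with customary portions and their sum with the stated mass. An ordinary total can conceal an absurd oil entry.
3. Examine suspect dinners' photographs. Amend weights only with independent evidence, then recalculate energy. Retain true feasts, exclude unfixable records, and log each decision. Dropping meals merely because the app missed them would flatter it.
4. For both published and amended references, calculate d = app estimate − reference, the bias mean(d), and the limits mean(d) ± 1.96 × SD(d). This reveals how much the verdict depends on bookkeeping.
5. Base adoption and the offset on the amended version, which better reflects accuracy. Show both, with counts of amendments and exclusions, so others can compare results.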